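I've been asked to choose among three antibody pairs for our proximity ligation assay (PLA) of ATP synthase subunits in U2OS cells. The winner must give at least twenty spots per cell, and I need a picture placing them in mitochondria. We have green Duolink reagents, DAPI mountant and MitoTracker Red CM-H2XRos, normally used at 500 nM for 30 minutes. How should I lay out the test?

Two readouts are wanted, and one requires putting something into living cells before the other begins. Anything introduced that early becomes a treatment in its own right and may change what is later detected. Even a loss shared by all samples matters when they are judged against a fixed pass mark.

If I stained everything to get my picture, the counts could run low, and I might reject a perfectly adequate pair for missing twenty.

Our usual MitoTracker loading can lower the number of PLA spots. The evidence is slim, and with neither cause nor size known, I can't just relax the pass mark. So each pair gets two sets of coverslips, seeded together. One stays dye-free, along with its primary-omission controls. The other gets MitoTracker while alive. I'll fix both in 4% paraformaldehyde and run the assay side by side. The stained cells will provide single-plane overlays, plus mitochondrial volume if anyone needs it. The score for each pair will come only from whole-cell stacks of the unstained cells.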